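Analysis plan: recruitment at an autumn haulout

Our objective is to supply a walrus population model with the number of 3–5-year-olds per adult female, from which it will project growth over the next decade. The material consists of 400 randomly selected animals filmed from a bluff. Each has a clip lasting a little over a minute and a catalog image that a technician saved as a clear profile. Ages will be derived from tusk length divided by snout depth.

Catalog images capture moving heads at one instant, and even clear profiles often conceal a tilt that shortens the tusk. Adults then pass as 3–5-year-olds, raising our numerator while lowering our denominator, so the model would overstate growth.

We will therefore search every clip and measure where the tusk lies most nearly perpendicular to the sightline, counting ratios of at least 1.05 as adult. Broad classes alone are insufficient, since perhaps a third of apparent juveniles could be adults. Because that fraction is poorly established, we will score a subsample both ways and report the reassignments.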